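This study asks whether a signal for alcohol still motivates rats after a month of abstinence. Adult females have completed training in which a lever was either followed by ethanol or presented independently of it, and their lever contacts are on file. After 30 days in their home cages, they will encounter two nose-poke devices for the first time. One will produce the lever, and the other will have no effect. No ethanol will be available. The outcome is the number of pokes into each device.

Reinforcement by an ethanol cue can go undetected in a first test even without abstinence, emerging only in some later sessions and sometimes only among sign-trackers. A lone null session could therefore be mistaken for loss of cue value. We will test on four consecutive days.

Sign-trackers will be classified beforehand from training lever contacts. The daily estimate will be the paired group's mean active-minus-inactive count less the unpaired group's. One mixed model will include group, device, session and their interactions, with rat as a random effect. Holm correction will cover the four daily contrasts and comparisons of sign-trackers with other paired females. Claims of change will require a direct test across sessions, and both devices will be plotted to reveal transient preferences.

Habituation will not replace any test, because brief exposure does not secure an initial effect. We will not attribute a delay to exploration, which remains undemonstrated.

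Late emergence is documented by one laboratory, whereas single sessions without stated habituation generally suffice for food cues elsewhere. A pilot without abstinence will check the timing locally.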